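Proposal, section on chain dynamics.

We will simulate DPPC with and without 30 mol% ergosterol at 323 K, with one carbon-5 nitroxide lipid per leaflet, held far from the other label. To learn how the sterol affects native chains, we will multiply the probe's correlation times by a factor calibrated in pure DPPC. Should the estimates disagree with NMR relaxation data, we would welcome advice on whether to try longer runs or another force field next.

Review. Label clustering is the obvious objection, but the probes are kept apart, so I have no concern there.

I am less comfortable with carrying a calibration across the very treatment being studied. That works only if the treatment affects reporter and subject in proportion. Otherwise, the reporter's own response is credited to the subject, however good the sampling.

Here, any extra slowing of the nitroxide by ergosterol would be assigned to native chains, and a sound force field might be discarded. There is a precedent with cholesterol in simulated fluid DPPC, where the upper chain can become much more ordered with hardly any change in effective correlation time, while the label's time roughly doubles. The mechanism is unsettled and findings differ among laboratories, so for ergosterol this is only a suspicion.

The authors can test it before spending more computer time. They should define the host axis by the cross product of the two C–H bonds at sn-2 carbon 5, and the probe axis by that of the two N–C bonds. Each P2 autocorrelation should be fitted with two exponentials and a free plateau, giving order and time separately. A cone model with fixed diffusion is no substitute, since with cholesterol it predicts a host speed-up that fails to appear. If the ratio of probe time to host time shifts with ergosterol, they should drop the conversion factor and test the host trajectories directly against NMR.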